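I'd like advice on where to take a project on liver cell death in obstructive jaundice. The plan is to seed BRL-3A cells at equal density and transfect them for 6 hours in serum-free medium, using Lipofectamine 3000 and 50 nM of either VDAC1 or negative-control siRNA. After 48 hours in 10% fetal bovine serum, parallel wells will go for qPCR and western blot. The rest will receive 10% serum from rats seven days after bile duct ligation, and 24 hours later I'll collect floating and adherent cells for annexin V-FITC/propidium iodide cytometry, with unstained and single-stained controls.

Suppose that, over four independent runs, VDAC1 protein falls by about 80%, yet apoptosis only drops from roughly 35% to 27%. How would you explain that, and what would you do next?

My first thought is that 35% includes background death. If that is roughly 5–10%, an eight-point drop removes about 30% of the serum-induced apoptosis.

Could losing VDAC1 itself kill cells and conceal stronger protection? It carries metabolites across the outer mitochondrial membrane, so some cost is possible. But to hide complete rescue, knockdown alone would have to push apoptosis to about 27%, which should be obvious in the wells harvested at 48 hours. With VDAC2 and VDAC3 still present, I'd expect a few points at most, and transfection stress is shared by both arms.

Could the remaining 20% of protein suffice? It may contribute, especially if concentrated in poorly transfected cells. Still, I wouldn't expect full rescue even from a knockout, because jaundiced serum contains bile acids, bilirubin and cytokines, and neither Bax/Bak pores nor death receptor signalling strictly requires VDAC1.

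I'd therefore read this as a real but partial contribution from VDAC1, with most death probably proceeding by other routes. Next I'd run both siRNAs in sham-operated and ligated rat serum to measure the jaundice-specific share, and confirm protection with a second siRNA or resistant VDAC1 construct. Then I'd measure cytochrome c release and caspase-8 and caspase-9 activation, and test Bax/Bak depletion alongside VDAC1 knockdown to locate the remaining death.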